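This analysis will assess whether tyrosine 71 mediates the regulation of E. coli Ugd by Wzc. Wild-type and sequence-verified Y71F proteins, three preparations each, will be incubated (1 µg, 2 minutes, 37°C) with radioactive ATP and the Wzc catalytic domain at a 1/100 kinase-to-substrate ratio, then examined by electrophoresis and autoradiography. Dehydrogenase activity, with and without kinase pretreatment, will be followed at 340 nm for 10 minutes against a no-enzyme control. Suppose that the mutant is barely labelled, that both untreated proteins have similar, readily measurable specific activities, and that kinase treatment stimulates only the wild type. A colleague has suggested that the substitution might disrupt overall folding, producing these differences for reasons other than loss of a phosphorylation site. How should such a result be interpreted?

Your colleague's suggestion makes a prediction that the untreated proteins already test. Ugd activity needs properly assembled nucleotide- and substrate-binding domains, so global misfolding should lower it. To explain, say, a tenfold fall in labelling, roughly 90% of the mutant would have to be unavailable to the kinase through misfolding, which is hard to reconcile with normal specific activity across three preparations. Tyrosine to phenylalanine also removes only a hydroxyl group. A subtle local effect on kinase recognition remains possible, but that is a much narrower claim.

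I also considered whether the assay conditions could manufacture the difference. One microgram of a roughly 44 kDa protein is about 23 pmol, against a few tenths of a picomole of kinase. Two minutes may therefore label only a fraction of the Ugd, making the signal closer to an initial rate than an endpoint. That is suitable for comparing the proteins, although it does not give site occupancy. Kinase autophosphorylation should not confuse matters, since the kinase is scarce and equally present in both reactions.

Finally, substrate exhaustion over ten minutes could hide stimulation of the mutant. But both proteins start with similar activity, and the same assay detects an increase in the wild type, so it evidently has room to register one. Initial slopes will give the best estimate of its size.

I would interpret the result as good evidence that Tyr71 is required for Wzc-dependent stimulation of Ugd in vitro and is very likely the main phosphorylation site. The preserved basal activity makes disrupted overall folding an unlikely explanation. Any residual labelling could reflect a minor secondary site. Phosphopeptide mapping would directly place the phosphate on Tyr71, but you do not need it to answer the folding objection.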